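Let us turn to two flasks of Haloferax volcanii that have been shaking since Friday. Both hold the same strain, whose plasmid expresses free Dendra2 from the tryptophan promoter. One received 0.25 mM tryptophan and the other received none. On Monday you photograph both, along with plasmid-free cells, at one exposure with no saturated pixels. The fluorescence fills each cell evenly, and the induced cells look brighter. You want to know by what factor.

Before calculating, ask what the protein does once it is made. Old cultures can mislead you when they express a stable fusion that polymerizes, such as tagged FtsZ1. Leaked protein then gathers into several faint spots, while continuous induction gives a single focus around ten times brighter, probably an aggregate. Score cells as having spots or lacking them, and the flasks can seem equivalent. With such a protein, you would measure the spots and follow them through regrowth to see which ones clear.

Our plasmid, however, makes free Dendra2. It has no polymerizing partner, and the even glow agrees with that. There are no foci to interpret, so the ordinary calculation answers the question.

Outline each cell, take its mean pixel value and subtract the background. Average those values for each flask, and subtract the plasmid-free average to remove autofluorescence. Then divide induced by uninduced. If the uninduced signal cannot be distinguished from the plasmid-free signal, give a lower bound. Any promoter leak properly belongs in the denominator, so report the result as fold induction in three-day cultures.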